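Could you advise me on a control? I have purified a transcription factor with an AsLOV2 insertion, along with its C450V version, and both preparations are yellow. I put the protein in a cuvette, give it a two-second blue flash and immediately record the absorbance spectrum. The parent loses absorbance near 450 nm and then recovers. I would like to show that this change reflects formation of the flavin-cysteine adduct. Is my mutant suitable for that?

Yes, go ahead with C450V. It becomes unreliable when cellular output accumulates over hours of light, where it can still switch about 20-fold and Q513L is the better first choice. You are measuring the adduct itself after a two-second flash, and C450V cannot form it.

Match the flavin concentrations, record dark spectra, flash both samples identically and subtract dark from lit. Expect the parent to lose absorbance near 450 nm and gain it near 390 nm. Labs report mixed behavior for these mutants, so confirm that yours lacks that signature.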